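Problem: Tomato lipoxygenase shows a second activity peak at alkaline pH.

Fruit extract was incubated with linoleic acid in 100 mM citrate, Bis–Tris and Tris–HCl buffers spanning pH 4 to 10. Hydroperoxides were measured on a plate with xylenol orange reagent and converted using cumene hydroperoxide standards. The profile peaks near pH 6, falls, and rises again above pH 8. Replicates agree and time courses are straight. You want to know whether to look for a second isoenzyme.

Likely cause: If one standard curve served the whole plate, the rise may come from the detection chemistry. A fixed amount of hydroperoxide can look about twice as large in Tris–HCl at pH 10 as at pH 8, even with 440 mM acid in the reagent. Citrate and Bis–Tris can drift in the same direction, though less. Blank subtraction cannot repair a changed slope, and tidy replicates or time courses cannot expose one.

Remedy: Give every buffer and pH combination its own curve before pursuing an isoenzyme.

1. Retrieve the buffer batches used for the reactions. In each, at 100 mM, prepare a zero and several standards up to about 90 µM. Do not switch to phosphate, which ties up iron.
2. Make new reagent with 0.29 mM xylenol orange, 2.0 mM ferrous sulfate and 440 mM perchloric acid in methanol/water (9:1).
3. Repeat the reactions, including a control without enzyme at every pH.
4. Pipette 30 µL of each solution into 150 µL of reagent. Leave the plate for 15 minutes at room temperature, then measure at 570 nm.
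5. Fit the linear part of each curve independently. Divide each sample's control-subtracted absorbance by the slope for its condition.
6. Recalculate the rates and redraw the profile.

If signals are faint, 110 mM acid gives at least about five times the sensitivity, but linearity ends around 20–35 µM. Separate curves are still required.

Verification: Support for the buffer effect is limited to cumene hydroperoxide, and its cause is unresolved. Test a known amount of linoleic hydroperoxide at every pH. It may read roughly a fifth low against cumene standards, which you can correct by multiplying by your measured cumene-to-product slope ratio.

Interpretation: A peak that vanishes after recalibration was an artifact. One that remains deserves biochemical follow-up.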